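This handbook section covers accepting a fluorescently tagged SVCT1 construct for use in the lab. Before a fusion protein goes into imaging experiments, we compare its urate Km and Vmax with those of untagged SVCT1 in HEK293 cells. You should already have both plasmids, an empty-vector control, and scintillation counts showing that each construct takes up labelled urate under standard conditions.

1. Plan the curves at pH 10, because neutral buffer will not readily hold enough urate. Apply no discount for dianion formation or cell stress. Untagged SVCT1 transports urate about equally at pH 7.4 and pH 10 over five minutes.
2. Prepare Krebs–Ringer at both pH values, with 20 mM CAPS for pH 10. Match sodium, since it drives transport.
3. Test each construct at 10 µM in both buffers, checking linearity and cell integrity. The evidence for tolerance is slim, and a tag could alter it.
4. Divide cell counts/mg/min by medium counts/µL, then subtract empty-vector clearance at the same pH to isolate SVCT1.
5. Estimate the ratio between buffers with a confidence interval. If it departs substantially from one, compare neutral clearances instead.
6. Otherwise, measure up to 1.5 mM at pH 10 and fit clearance × S = Vmax × S/(Km + S). Treat a Km near the upper limit cautiously, as the plateau is unseen.
7. Record the pH with the constants, because matching tracer uptake can conceal parallel shifts in both.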